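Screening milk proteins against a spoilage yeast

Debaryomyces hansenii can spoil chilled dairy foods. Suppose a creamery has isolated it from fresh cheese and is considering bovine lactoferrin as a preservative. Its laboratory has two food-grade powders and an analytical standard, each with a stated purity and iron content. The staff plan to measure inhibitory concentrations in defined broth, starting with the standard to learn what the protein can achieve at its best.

The purest sample may be the poorest guide. Largely intact lactoferrin can be an order of magnitude less potent than a fragment-rich powder, even when it has more empty iron sites. Screening the standard alone could therefore eliminate a useful ingredient.

Begin by profiling all three materials on SDS gels at 2 and 100 μg per lane. Look for extra bands near 15, 20–30 and 50–60 kDa, and confirm them by MALDI-TOF. Grade alone does not predict this pattern.

Next, divide each material three ways. Leave one portion untreated. Dialyse another against pH 3 citrate and then water, for a day each. Load the third with ferric nitrilotriacetate at two irons per protein, and dialyse it. Measure protein and iron again, then test all nine portions together up to 1,024 μg/ml.

A gap well beyond twofold among depleted portions points to source. Loss of activity on loading shows iron sensitivity, but does not show that binding capacity explains that gap. Fragments are the likely but unproven cause, which size fractions can test. Finally, retest the best material in cheese, where activity may differ.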